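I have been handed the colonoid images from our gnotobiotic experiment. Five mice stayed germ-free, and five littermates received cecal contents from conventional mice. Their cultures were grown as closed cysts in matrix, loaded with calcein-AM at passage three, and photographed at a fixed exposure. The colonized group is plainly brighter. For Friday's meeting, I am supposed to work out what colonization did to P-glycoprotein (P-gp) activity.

Ordinarily I would read brighter as less pumping, but that assumes equal dye activation. Esterases create the fluorescence, and colonization can strongly induce carboxylesterases alongside P-gp. These cysts could be brighter while pumping more. If they are apical-in, exported dye also stays inside them. My images cannot even give me the direction of the change.

Normalizing to an inhibitor may not rescue them, since faster hydrolysis shrinks that ratio too.

The esterase explanation is unproven, so I will check esterase and P-gp expression at this passage, plus initial lysate hydrolysis rates per unit protein. Those rates flag confounding, but I must not divide brightness by them.

The answer needs insert monolayers, separate for each mouse, with polarity and barriers verified. I will run rhodamine 123, which needs no activation, both ways, with and without tariquidar. Permeability is linear transport rate divided by area and starting donor concentration. Basolateral-to-apical over apical-to-basolateral permeability gives the efflux ratio, and I will compare its inhibitor-sensitive part.

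On Friday I will report greater brightness that cannot separate hydrolysis from efflux.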